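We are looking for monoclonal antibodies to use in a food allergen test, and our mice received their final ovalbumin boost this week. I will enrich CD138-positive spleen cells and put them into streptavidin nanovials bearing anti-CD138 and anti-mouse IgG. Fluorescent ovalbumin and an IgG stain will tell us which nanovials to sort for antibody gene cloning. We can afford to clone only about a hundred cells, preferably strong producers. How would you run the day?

Each fluorescent signal comes from antibody that bound to a nanovial at any time after mixing, whichever cell made it. Spleen plasma cells keep releasing a little even when cold. Ovalbumin-specific IgG can therefore lodge beside an irrelevant cell, survive washing, and cost you a cloning slot. Your main protection is a soluble competitor that is present from the first moment of loading.

1. Pass the spleen cells over a density gradient to discard dead cells and debris. Enrich, wash and cool them.
2. Before they go near the nanovials, supplement each 50 µL portion of 250,000 cells with 1.4 µg of anti-mouse IgG in 5 µL, or about 25 µg/mL. It should be unconjugated, so that streptavidin cannot hold it, and should not recognize your coating antibodies.
3. Skip any wash and blend the cells into packed nanovials, at 1.4 nanovials per cell, by pipetting for 30 seconds on ice.
4. Top up with 1 mL of chilled, biotin-free medium and rest the tube on ice for 60 minutes.
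5. Pour onto a 20 µm strainer and give two 1 mL washes of cold buffer. Competitor carried into the warm step would weaken real hits.
6. Backflush the flipped strainer with 2 mL into a buffer-precoated tube, and pellet at 300 × g for five minutes at 4 °C.
7. Rotate in warm, competitor-free medium at 37 °C and 10 rpm for 30 minutes. Going longer can push ordinary and strong producers to the same ceiling.
8. Return to ice and stain with ovalbumin and for IgG, surface IgM and surface IgA.

These settings come from limited work with human cells, so rehearse on mouse cells with and without competitor. Empty nanovials and those with IgM or IgA cells should approach the IgG level of unused nanovials, while bright events persist. Sort well above those negatives, and lengthen collection only if a time course supports it.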